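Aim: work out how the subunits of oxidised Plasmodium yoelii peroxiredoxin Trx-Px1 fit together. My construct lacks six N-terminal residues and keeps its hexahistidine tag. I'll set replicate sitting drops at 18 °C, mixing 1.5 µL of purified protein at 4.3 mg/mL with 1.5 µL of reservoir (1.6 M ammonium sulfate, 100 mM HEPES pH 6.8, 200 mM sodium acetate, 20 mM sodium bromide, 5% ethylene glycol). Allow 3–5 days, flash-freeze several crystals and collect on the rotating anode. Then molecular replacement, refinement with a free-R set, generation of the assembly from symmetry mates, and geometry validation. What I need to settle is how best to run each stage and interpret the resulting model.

Typical 2-Cys peroxiredoxins form dimers by joining their β-sheets, and those dimers can associate through a second interface into rings. Oxidation often loosens the rings, so a larger assembly might conceivably reflect packing alone. However, 4.3 mg/mL is roughly 0.2 mM subunit, a concentration at which ring formation is plausible, and accidental contacts are unlikely to build a closed ring by repeating the family's conserved interface. Such a ring would represent a real mode of assembly, although its abundance in dilute solution would remain unknown. The tag and short truncation are unlikely to create that interface.

The practical risk is freezing, because 1.6 M ammonium sulfate with 5% ethylene glycol offers marginal cryoprotection. Ice would impair the data without changing the subunit arrangement. A test image will reveal it, and a brief pass through reservoir containing about 20–25% glycerol should prevent it.

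The plan can proceed. Keep reductant out of the final protein buffer, harvest promptly to avoid salt crystallisation, and collect complete data from the best crystal, setting the detector to resolve any long cell axis. Search with a homologous monomer or dimer, trimming the active-site loop and C-terminal tail so that neither ring size nor redox conformation is imposed. Reserve about 5% of reflections before refinement, use non-crystallographic restraints where applicable, and validate geometry. Check omit density for the locally unfolded active site and intersubunit disulfide, leaving disordered tails unbuilt. Then generate symmetry mates and assess buried area and conservation at each contact. The likeliest result is a ring of disulfide-linked dimers, whose subunits should be counted from the model without assuming the common decamer. Report that as the assembly of the oxidised construct, adding SEC-MALS across concentrations if its solution population is also to be claimed.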